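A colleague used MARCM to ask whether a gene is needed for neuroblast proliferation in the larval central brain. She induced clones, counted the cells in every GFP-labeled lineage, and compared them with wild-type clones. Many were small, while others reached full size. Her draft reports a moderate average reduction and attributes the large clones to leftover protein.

Mixtures like this can arise because a neuroblast has two routes to becoming green. Recombination can remove tub-GAL80, making the cell homozygous mutant, or the intact transgene can fall heritably silent, leaving it heterozygous. The second route yields normal lineages that dilute the average and imitate perdurance, and the draft does not exclude it.

My main request is a genotype for each clone. She should repeat the experiment with a GAL4-independent marker distal to the FRT on the GAL80 arm, score its loss blind to clone size, and analyze only lineages that lost it, stating how many did not. Staining for the gene product often serves, but here it would confuse leftover protein with a retained allele.

She should also count neuroblast clones per lobe, zeros included, in identically reared siblings given no heat shock. Dividing by the induced rate estimates the false share. If that approaches the share of full-sized clones, perdurance may be unnecessary. Simply deleting the large clones is unacceptable, since that selects on the outcome.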